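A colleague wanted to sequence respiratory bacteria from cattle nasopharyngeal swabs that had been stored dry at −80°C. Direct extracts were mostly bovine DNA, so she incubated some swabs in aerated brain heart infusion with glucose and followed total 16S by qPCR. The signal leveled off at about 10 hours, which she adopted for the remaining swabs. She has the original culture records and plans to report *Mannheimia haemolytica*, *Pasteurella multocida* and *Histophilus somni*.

She should first plot a separate qPCR curve for each species, using swabs that were culture-positive for it. Total 16S mostly follows the dominant bacteria and can flatten while a minority is still increasing. *M. haemolytica* tends to level off near 8 hours, but *P. multocida* and *H. somni* can peak around 14. Her 10-hour harvest could cost her most of the obtainable *H. somni* reads. It would be easy to blame that loss on its textbook need for CO₂ and supplements, yet it can increase from swabs in this broth.

I would incubate known positives and negatives individually, pelleting 1 mL at 0 hours and every two hours from 8 to at least 16. She should plot the two groups separately, since numerous negatives can hide a rise in a few positives. The right harvest is when the targets are jointly highest and positives stand clear of negatives. The evidence for 14 hours is thin, so her own curves should settle the time before she uses more swabs.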